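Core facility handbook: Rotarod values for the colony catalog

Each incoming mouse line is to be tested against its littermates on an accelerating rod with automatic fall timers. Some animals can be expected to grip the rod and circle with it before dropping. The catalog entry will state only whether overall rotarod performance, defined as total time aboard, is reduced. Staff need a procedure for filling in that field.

1. Time every mouse until it falls or reaches 300 seconds, letting it continue through any turns. This directly measures what the catalog reports. The first rotation needs its own timestamp when someone wants to locate a deficit or interpret it as poor coordination, because groups can separate mainly after clinging begins. This entry claims only overall performance, and a shorter stay counts as a reduction whichever phase or cause is responsible.

2. Keep the rod, acceleration and handling identical for both genotypes, and test them in mixed order with coded cage cards. Otherwise, procedural differences could be attributed to the line.

3. Collect three trials on each of two days, resting animals for at least an hour between runs. A single session may give an unrepresentative picture.

4. Average the fall times for each mouse, then calculate the group difference and its confidence interval. The animal is the independent unit.

5. If the comparison supports a shorter stay, enter "reduced overall rotarod performance." Otherwise, enter "no reduction detected." Attach the estimate and submit the entry using the automatic timer values.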